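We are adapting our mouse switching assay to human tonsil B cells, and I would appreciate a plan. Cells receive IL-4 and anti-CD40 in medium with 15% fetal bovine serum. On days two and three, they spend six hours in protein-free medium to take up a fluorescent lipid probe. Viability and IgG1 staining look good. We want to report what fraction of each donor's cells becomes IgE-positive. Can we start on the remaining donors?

First test whether the loading medium changes that fraction. In mouse B cells, glucocorticoids from serum support IgE switching, and two six-hour absences lower IgE with little effect on IgG1. About 100 ng/mL corticosterone or dexamethasone during those hours restores it without protein. You cannot assume human cells behave alike, but good IgG1 staining does not settle the question.

Split a few donors' cells into continuous serum, protein-free periods, and protein-free periods with dexamethasone at several doses around 100 ng/mL. Omit the probe for now, keep stimuli, washes and solvent identical, and restore serum after each period.

At harvest, strip receptor-bound IgE, then fix and stain both isotypes intracellularly. The mouse procedure uses 0.1% trypsin for one minute and a cold serum quench, so verify it on your cells.

If withdrawal lowers IgE, choose the dose that brings (supplemented − unsupplemented) / (continuous serum − unsupplemented) nearest one, and use it for every donor. If IgE holds steady without steroid, keep your present loading medium.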